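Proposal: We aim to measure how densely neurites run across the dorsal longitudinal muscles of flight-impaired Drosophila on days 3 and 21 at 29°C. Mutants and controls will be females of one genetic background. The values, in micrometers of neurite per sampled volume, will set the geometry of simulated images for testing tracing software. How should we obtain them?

Review: Strain differences often confound such measurements, but these flies share a background.

Measuring arbors in aging mutants recalls a familiar error, in which anatomy is accepted as evidence of performance. Neurites in these animals can lengthen while their boutons lose Synapsin and dPak, so length makes a poor index of synaptic health. But that error requires a claim about health, and you make none. Your simulation needs length itself, and a branch without synapses belongs in it as much as any other.

Use ordinary anti-HRP staining, which labels neuronal membrane. Image the same region of fiber D in every fly, taking thirty 1 µm slices from its anterior surface. Trace all the neurites, sum their lengths, and divide by the imaged volume.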